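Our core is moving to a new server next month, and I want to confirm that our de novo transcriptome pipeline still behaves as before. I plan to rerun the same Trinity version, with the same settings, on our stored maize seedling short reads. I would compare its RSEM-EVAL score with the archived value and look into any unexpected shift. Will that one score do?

Go ahead with RSEM-EVAL alone. A second score matters when choosing among assemblers: in model plants and animals, RSEM-EVAL favors complete assemblies even with extensive duplication, TransRate favors lean ones even with broken genes, and their average rankings nearly flip. That varies between labs, so in such a contest you would check your candidates under both. Here you are only watching for change, with no competing assemblies to rank for quality. Hold the scoring version and options constant, investigate any unexpected shift, and otherwise put the new server into service.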